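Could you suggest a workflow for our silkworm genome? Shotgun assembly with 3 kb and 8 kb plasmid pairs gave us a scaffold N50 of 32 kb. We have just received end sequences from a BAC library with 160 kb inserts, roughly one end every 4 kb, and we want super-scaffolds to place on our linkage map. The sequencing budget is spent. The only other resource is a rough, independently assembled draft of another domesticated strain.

Use that draft before your BACs. Each insert spans about five scaffolds, so pairs jump over neighbors. Even with dense ends, you risk interleaved chains that count each other's sequence as gaps and inflate the genome.

First check against your linkage map that the other strain is collinear, because borrowed order can conceal rearrangements. Align the assemblies, choosing an identity cutoff from their single-copy divergence. Chain good hits into unique anchors by dynamic programming, tolerating small gaps for polymorphic repeats.

Next, join your scaffolds wherever they lie consecutively on one draft scaffold, requiring two pieces of support per join. The draft's roughness is acceptable because its breaks mostly differ from yours. Take order, orientation and approximate spacing, but copy no bases, so strain differences stay real.

Then add the BAC pairs and anchor to the map. Experience with this approach is narrow, so compare your final span with a genome size estimated from the original scaffolds plus unassembled reads. A large excess suggests that chains still interleave.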